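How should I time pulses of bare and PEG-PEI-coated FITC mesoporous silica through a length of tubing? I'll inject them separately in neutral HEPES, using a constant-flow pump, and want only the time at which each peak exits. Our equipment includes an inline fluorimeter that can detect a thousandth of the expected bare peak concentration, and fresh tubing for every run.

**Best answer:** Carryover would normally be the first worry, but you're replacing the tubing each time. You do have a surface treatment sharing a particle with the reporter, which can make a change in brightness masquerade as a change in amount. PEG-PEI can cut this material's fluorescence roughly 5- to 20-fold despite its positive charge, so comparing amounts calls for alkaline dissolution and matched standards.

You only want peak times, though. Dividing a whole trace by twenty leaves its maximum in the same place, and still about fifty times above your detection limit. Connect the fluorimeter, inject each suspension as it is, and record the interval from injection to maximum.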